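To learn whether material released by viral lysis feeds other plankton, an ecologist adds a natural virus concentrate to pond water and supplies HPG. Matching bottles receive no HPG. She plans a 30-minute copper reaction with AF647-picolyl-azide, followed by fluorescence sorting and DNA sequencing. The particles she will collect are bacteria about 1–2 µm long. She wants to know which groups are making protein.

**1. When can a half-hour reaction be insufficient?**

It can fall short when sorting virions, whose tiny signals approach the detection limit. Those warrant about six oxygen-free hours with only 0.1 µM dye.

**2. Does that concern apply to her samples?**

It does not. Viruses are only her treatment, and she is sorting whole bacteria, which hold much more labeled protein and normally stand well clear of noise.

**3. How should she proceed?**

She should keep her planned 30 minutes, set the threshold with equally reacted no-HPG cells, and sort.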